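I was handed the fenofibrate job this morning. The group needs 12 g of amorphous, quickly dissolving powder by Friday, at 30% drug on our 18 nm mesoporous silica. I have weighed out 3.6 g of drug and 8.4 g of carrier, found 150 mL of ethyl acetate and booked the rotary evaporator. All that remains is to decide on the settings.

Ordinarily I would strip the solvent at 40 °C under vacuum, but that leaves some crystals and markedly slower release. The drug probably drops out of the cool solution before reaching the pores. So I need the liquid itself hot, and turning up the bath won't achieve that while the pump runs. I'll rotate the vented flask at atmospheric pressure, boiling at 77 °C until I see no liquid. Only then will I dry below 10 mbar for half an hour. I'll consider a lower loading after testing that powder's dissolution.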